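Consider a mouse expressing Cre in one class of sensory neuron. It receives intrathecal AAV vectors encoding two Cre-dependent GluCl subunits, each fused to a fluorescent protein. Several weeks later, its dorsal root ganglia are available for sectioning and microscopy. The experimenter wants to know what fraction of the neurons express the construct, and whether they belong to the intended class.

A neuron's measured brightness is the sum of background and specific signal. Counting works when that signal is large compared with the variation in background. A tag fused to a membrane channel may accumulate so poorly that expressing and non-expressing cells overlap, even after immunostaining. Any cutoff that excludes background then discards real positives, and small changes in the cutoff move the answer.

It follows that we need a signal independent of protein abundance. Amplified in situ hybridisation for the tag's mRNA supplies one, and the procedure follows from there.

1. RNA must survive, so obtain reagents before culling, cut fixed cryosections under RNase-free conditions, and verify quality with a positive-control probe.
2. The probe must reach and match its target. Pretreat with hydrogen peroxide and protease, then hybridise an eGFP probe for two hours at 40°C. It recognises YFP and Cerulean, although recoded tags need checking.
3. Signal must be assigned to neurons. Amplify, develop with Fast Red or tyramide, costain a neuronal marker, and measure outlined cells at fixed imaging settings.
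4. The chemistry adds its own background. Process matching sections with a negative-control probe and set T = background mean + 2 × background standard deviation.
5. The estimate is then f = neurons above T / neurons scored. Sample about 300 or more per mouse.
6. Leak requires the vector to be present, so measure f in Cre-negative mice given the same viruses.
7. Targeting needs separate evidence, so check cell size or Cre-reporter overlap, and probe the spinal cord for spread.

Because one probe sees both tags, f describes mRNA for either subunit and does not establish functional channels. The premise that staining undercounts rests on limited, qualitative observation. Antibodies are acceptable if a pilot in injected tissue gives clearly separate positives and matches hybridisation on neighbouring sections.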